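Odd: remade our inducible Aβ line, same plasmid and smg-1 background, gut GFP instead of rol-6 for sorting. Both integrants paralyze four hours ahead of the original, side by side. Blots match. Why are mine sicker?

They may not be sicker. The likeliest cause is losing rol-6, since rollers tend to paralyze later than gut GFP strains with the same Aβ construct. The reason is unclear, but rolling may change muscle use or how paralysis is recognized. Two integrants agreeing argues against an insertion effect, and matching blots argue against dose.

To check, cross rol-6(su1006) into one new line, keeping smg-1 homozygous, and compare rolling and non-rolling animals from that cross. If rolling restores the four hours, you have your answer. If it doesn't, test the GFP marker without Aβ at 25°C, and thaw an early stock of the original in case it has drifted slower.

Meanwhile, your lines are usable. Start scoring at least four hours earlier and compare only strains that share a marker.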